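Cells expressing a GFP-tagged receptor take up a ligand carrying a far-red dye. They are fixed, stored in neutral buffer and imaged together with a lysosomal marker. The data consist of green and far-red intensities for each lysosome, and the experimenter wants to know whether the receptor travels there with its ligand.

Green signal above background is proportional to N × f, where N counts intact tags and f is the fraction that fluoresces. For EGFP, f ≈ 1/(1 + 10^(6 − pH)), giving 0.03 at pH 4.5 and 0.96 at pH 7.4. A dye such as Alexa 647 suffers no comparable loss. A ligand-only spot can therefore reflect either small N or small f.

Reading intensity as abundance assumes that f is near one. Fixation and neutral storage do not guarantee this, so the compartment must be opened to the buffer.

Accordingly, fix parallel dishes preloaded with fixable dextran, and give one set 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image both sets identically in neutral buffer, and compare background-subtracted GFP in dextran-positive compartments.

Detergent cannot increase N, so a gain reveals tag that had already arrived. Without a gain, digestion remains possible, and anti-receptor staining and lysosomal protease inhibitors come next.

Residual acidity after fixation is an unproven premise, but the paired dishes test for masking whatever its cause.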